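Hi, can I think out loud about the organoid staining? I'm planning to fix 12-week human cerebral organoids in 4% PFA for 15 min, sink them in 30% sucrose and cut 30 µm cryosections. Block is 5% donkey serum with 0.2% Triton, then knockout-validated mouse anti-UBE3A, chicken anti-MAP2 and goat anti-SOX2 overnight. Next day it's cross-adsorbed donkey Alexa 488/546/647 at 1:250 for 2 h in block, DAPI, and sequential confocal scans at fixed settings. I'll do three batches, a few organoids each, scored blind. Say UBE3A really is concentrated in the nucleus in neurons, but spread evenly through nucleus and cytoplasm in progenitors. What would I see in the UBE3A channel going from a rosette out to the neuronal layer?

Let's picture a UBE3A molecule as the organoid goes into fixative. Near the surface, formaldehyde arrives within minutes and begins crosslinking it in place. Deep inside an organoid a few millimetres wide, it gets much less exposure before the sucrose soak, and could later leak from a cut, permeabilised cell. Fifteen minutes is a light fix, but to invent or erase our pattern it would have to strip one compartment selectively in the regions we score. The healthy rosettes and neurons lie mostly in the outer few hundred micrometres, which fix first, so we mainly expect poor staining in a core that is often necrotic anyway.

Next come the antibodies. Could the secondaries stick directly to tissue? We have cross-adsorbed donkey antibodies in donkey serum, three distinct primary hosts, and human tissue with no endogenous mouse IgG. Any sticking should give faint haze or bright dead debris, and it would have to favour neuronal nuclei strongly to mimic our result. That is unlikely, and a section without primaries will show the background level.

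Then we reach the microscope. Rosette progenitors are tightly packed with only thin rims of cytoplasm, so even a uniform protein will have much of its signal over DAPI. Thin optical sections still let us distinguish an even fill from nuclei that are brighter than their surroundings, provided we compare mean intensities.

So in the SOX2-positive rosette we should see a fairly continuous wash of UBE3A, with nuclei neither standing out nor appearing as holes, around a dark lumen. Moving outward, we should find a mixed zone and then distinct bright nuclei within MAP2-positive neurons, against dimmer cytoplasm and neurites. The nuclear-to-cytoplasmic ratio should rise from roughly one to clearly above one, whether or not total brightness increases.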